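Chemical clearing is meant to reveal fluorescent cells deep inside a rice leaf. After brief fixation, however, the leaf may turn transparent and lose its fluorescence, possibly because too little fixative got in. Positive cells then go uncounted.

Centrifugation is meant to collect yeast stress granules, yet a protein seen in foci after mild heat can be missing from the pellet, probably having dissociated during lysis. In each case, a loss during processing passes for absence in life.

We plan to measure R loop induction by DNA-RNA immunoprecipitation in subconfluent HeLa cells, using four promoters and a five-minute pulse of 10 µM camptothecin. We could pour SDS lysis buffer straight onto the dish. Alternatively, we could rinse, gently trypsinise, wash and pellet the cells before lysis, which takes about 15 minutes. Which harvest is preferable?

Hybrids, like the fluorescence and the granule protein, must enter processing in a state that can withstand it. Direct SDS denatures trapped topoisomerase I while the DNA is still cut, and the lasting nicks probably let nearby hybrids unwind. A responsive promoter could thus look inert.

Whereas fixation can help the leaf and the yeast, protection here comes from letting the live enzyme reseal DNA once the drug is gone. Choose the slower harvest, keep every solution drug-free, and hold the interval at 15 minutes for all samples. When first setting up, include directly lysed dishes, which should show smaller gains.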